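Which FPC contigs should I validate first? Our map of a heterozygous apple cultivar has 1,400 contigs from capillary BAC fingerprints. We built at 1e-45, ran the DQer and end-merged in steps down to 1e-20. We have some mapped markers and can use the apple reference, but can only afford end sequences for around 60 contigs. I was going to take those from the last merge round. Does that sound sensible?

I would give most of those slots to contigs that are still rich in questionable (Q) clones. Running the DQer doesn't mean they have gone. It only reassembles more stringently, and false joins with strong band sharing survive. Those date from your first build, so the merge log won't reveal them.

Compute Q clones over total clones per contig, and start above roughly 20%, skipping tiny contigs with a single Q. Include contigs with markers from different linkage groups, especially if they are also Q-rich.

Sequence clone ends along each, mask repeats and align. Keep pairs that map uniquely, in consistent orientation, within about twice your mean insert size. Call a chimera when two or more clones land on one chromosome and two or more on another, and watch for distant clusters within a chromosome. If just one clone disagrees, remove it or fix its marker assignment.

Try separating confirmed cases at 1e-60, but expect most to need manual splitting at the anchors. Never split on Q alone.

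This hasn't worked equally well everywhere, so include some random low-Q contigs and late merges, and compare hit rates.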